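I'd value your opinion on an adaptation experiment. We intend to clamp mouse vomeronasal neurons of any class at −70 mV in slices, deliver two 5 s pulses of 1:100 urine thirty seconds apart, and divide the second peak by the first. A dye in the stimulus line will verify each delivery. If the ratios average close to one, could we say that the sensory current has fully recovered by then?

Unequal puffs would be most people's first thought, and your dye deals with that.

I am more concerned that your claim rests on a ratio of two responses whose absolute size you haven't considered. As responses approach the noise, their ratio scatters widely. Taking the largest deflection as the peak also adds noise to both values, which tends to make them look more alike.

Adaptation is, for measuring purposes, a partial block, and urine at that dilution gives you only 2–4 pA to work with. A second response that was still depressed by a fifth would be short by about 0.6 pA. You could easily obtain a ratio near one and announce full recovery in cells that remain adapted.

Since any class will do, use 10 nM 17β-estradiol 3,17-disulfate (E1050). Responsive apical neurons give around 500 pA at −70 mV, and a one-fifth deficit would then be 100 pA. Why it outperforms urine so greatly is unknown, and the supporting evidence is slim, so confirm the amplitude in your own mice. The price is screening, because between under 1% and about 12% of cells respond. Calcium imaging may help you find them.

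In each responder, first establish a rest long enough for single pulses to give stable peaks. Then repeat your pairs with that rest between them, and report the ratio and its uncertainty as applying to steroid-sensitive neurons.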